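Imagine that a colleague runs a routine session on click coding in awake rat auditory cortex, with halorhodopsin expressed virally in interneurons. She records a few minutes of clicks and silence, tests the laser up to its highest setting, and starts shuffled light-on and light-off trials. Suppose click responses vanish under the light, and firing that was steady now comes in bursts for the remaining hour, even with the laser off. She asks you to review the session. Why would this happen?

Compare her later light-off firing, burstiness and click responses with the minutes recorded before the laser came on. A persistent shift means that her control trials no longer represent the starting cortex. Shuffling cannot repair that, since both conditions inherit the change.

Her session resembles something seen in awake mouse auditory cortex, where strong halorhodopsin silencing of interneurons can wipe out sound responses and leave lasting bursts. That observation is unquantified and comes from one lab, and other labs' results are mixed. In rats it is a possibility to test.

The reason is unsettled even in mice. Lost inhibition might be responsible, but so might injury or deterioration, because damaged preparations can burst without optogenetics. Illuminated opsin-free rats and unlit recordings of equal duration would help separate opsin effects, light damage and decline over time.

Less light is the first thing to try, though it is no proven cure. She should exclude the data after the shift and take a fresh baseline in an unexposed rat. She should then begin dim, stop at the first clear increase in spontaneous firing, and recheck light-off activity after calibration and at the finish.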